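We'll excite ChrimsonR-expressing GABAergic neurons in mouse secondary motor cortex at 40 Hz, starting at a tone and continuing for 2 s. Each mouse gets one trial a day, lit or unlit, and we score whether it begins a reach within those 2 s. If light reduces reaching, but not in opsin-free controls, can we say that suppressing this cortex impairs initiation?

Yes. A fast train does raise the question of aftereffects, since a circuit can stay inhibited beyond the stimulus and disturb whatever comes next. In this preparation 10 Hz can suffice, and faster rates can make a later epoch's deficit seem to belong to the lit one. That is why epoch studies use the lowest fully silencing rate.

To mislead you, though, the leftover inhibition must overlap something you measure. Your score is final when the light stops, and the next trial is a day away. Inhibition may well linger, but it can't change a reach already scored. Keep 40 Hz and compare lit with unlit trials as planned.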